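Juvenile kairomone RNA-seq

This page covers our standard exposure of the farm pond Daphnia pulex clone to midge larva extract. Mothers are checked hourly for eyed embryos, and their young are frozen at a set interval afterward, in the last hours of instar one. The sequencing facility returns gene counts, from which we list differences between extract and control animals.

1. Sequence broods separately and collect spares, because equally old broods can occupy different molt sub-stages, which pooling conceals.
2. Assign sub-stages from expression clusters and kkv and nvd1 levels, since both genes are high in premolt. Our clone may not split, so look before excluding.
3. Compare treatments only inside sub-stages where both are replicated. Otherwise, uneven staging can masquerade as a large cue response.
4. Test `~ phase + treatment` against `~ phase` to absorb leftover differences. Phase is the first principal component of the variance-stabilized marker counts, and must overlap between treatments.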